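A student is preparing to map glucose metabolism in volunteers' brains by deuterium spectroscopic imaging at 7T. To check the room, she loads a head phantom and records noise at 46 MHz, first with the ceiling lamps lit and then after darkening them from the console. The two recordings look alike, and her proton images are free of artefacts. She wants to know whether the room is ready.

**1. Has she shown that the lighting is harmless?**

No. The console may extinguish the lamps while leaving their power supplies running, so both recordings could contain the same interference. Proton images sample a different frequency and cannot settle the matter.

**2. Which measurement is missing?**

She needs a reference with the lighting circuit isolated at its breaker, possibly in the technical room. Facilities should identify it, approve its use and confirm that oxygen monitoring, ventilation, intercom and emergency lighting remain available. She should then cycle repeatedly through all three states, with no transmission, the RF door closed, and constant gain and bandwidth, comparing noise levels, spectra and channel covariance. Dividing a state's noise standard deviation by the breaker-off value gives R, and that state keeps 1/R of the SNR.

**3. How should she scan her volunteers?**

She should warn them about the darkness, turn the breaker off, confirm that she can monitor them, and restore power before bringing them out. The practice rests on one installation, so if her own repeats show that the console setting is just as quiet, she can use that.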